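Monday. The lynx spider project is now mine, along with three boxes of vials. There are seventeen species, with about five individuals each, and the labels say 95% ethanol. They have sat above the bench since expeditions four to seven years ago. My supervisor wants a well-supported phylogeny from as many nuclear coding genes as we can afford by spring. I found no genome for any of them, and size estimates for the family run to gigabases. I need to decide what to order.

My reflex is to order DNA kits, but shotgun data would be mostly noncoding, with exons stranded on separate contigs. Capture would give me only what the baits match, and I cannot repeat the expeditions by spring. What I really want is transcriptomes, and years on a shelf do not rule them out. Strong ethanol probably protects RNA by drying it, and an assembler can work from overlapping pieces. So I will try RNA first, budgeting for a few thousand shared single-copy genes and BUSCO recovery somewhere near 90%.

I will start with three animals, one from the earliest trip. Grinding leaves nothing behind, so each species needs a separate voucher. I will dry each spider on filter paper and crush all of it to powder in a tube over liquid nitrogen. Extraction takes 900 µl of TRIzol and 8 µl of glycogen, with more for large females.

Next I need Bioanalyzer Pico chips to choose the best extracts. I must read the whole trace, since the natural nick in many arthropods' 28S can give decent RNA a poor score.

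Those extracts get low-input cDNA synthesis and amplification, then Nextera XT. I will cut both size tails with beads to leave 500–700 bp and order 250 bp paired ends. For the full set, roughly a HiSeq 2500 rapid lane's worth of reads is a reasonable starting budget.

At the computer, I will run Trinity, merge redundancy with CD-HIT at 90% identity, and predict coding regions from the longest transcripts, filtering out meals and microbes. HaMStR against curated arachnid OrthoDB groups, with E-values under 1e-20, will assign orthologs, and OMA will provide a de novo comparison. Alignments stay if they reach 200 amino acids with no more than half their data missing.

Before scaling up, I will count complete and fragmented BUSCOs separately, since my 90% target may include partial genes. I will also look for coverage piling up at 3′ ends and subsample reads to see whether more depth would pay. I do not know how often extraction fails, so the spare animals matter. Any species that fails repeatedly gets DNA sequencing or a request for fresh material.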